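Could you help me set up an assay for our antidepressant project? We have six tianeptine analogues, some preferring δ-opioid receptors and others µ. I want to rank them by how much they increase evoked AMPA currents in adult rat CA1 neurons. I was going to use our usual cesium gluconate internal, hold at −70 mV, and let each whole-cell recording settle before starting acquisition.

Before ranking anything, make sure that internal contains 100 µM spermine. Tianeptine and δ agonists can enhance AMPA currents independently of inhibition, apparently by freeing calcium-permeable receptors from polyamine block. A pipette lacking spermine can remove that block while you wait, so an active analogue could score zero.

Support comes mainly from young mice, and other groups report mixed results, so start with a pilot in your rats. Interleave internals with and without spermine and acquire from break-in. Divide the mean current at 10–15 minutes by the mean over the first 30 seconds. You want a value near one, whereas washout can push it above two. Then apply 50 µM tianeptine as your reference.

For the screen, block GABA-A and NMDA receptors, stimulate an unpotentiated pathway at about 20% of its maximal response, and read each effect after 10–20 minutes.

Give the µ-preferring compounds an additional field recording test, with inhibition intact and with GABA-A receptors blocked. Direct µ enhancement remains contested, and an increase that vanishes under blockade points to disinhibition.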